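Dear student,

Line-transect surveys are meant to estimate fish biomass from what spotters see along a route. Spotters may log nearby schools separately but lump distant ones together. Far sightings then become fewer and larger, and correcting for supposedly missed fish inflates the estimate. Any record can hold several things if the observer doesn't separate them. Now consider your plan.

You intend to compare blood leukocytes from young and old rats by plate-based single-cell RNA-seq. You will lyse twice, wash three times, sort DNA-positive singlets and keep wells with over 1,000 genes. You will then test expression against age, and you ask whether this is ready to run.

Your sorter is the spotter, and its one sighting could be a leukocyte plus a red cell with no nucleus to stain. Globin would take up reads while the leukocyte passed your filter, so uneven carryover could resemble ageing.

In mice, roughly 40% of passing wells can carry globin after this preparation, some heavily, probably from co-sorted red cells. In rats I only suspect it, so sequence a pilot plate. Score each well by averaging log(counts per million + 1) across the adult haemoglobin genes, and plot a histogram. If tiers appear, cut at the valleys, tabulate them by animal and age, and include tier as a covariate. Keep clear leukocytes with adequate non-globin depth.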